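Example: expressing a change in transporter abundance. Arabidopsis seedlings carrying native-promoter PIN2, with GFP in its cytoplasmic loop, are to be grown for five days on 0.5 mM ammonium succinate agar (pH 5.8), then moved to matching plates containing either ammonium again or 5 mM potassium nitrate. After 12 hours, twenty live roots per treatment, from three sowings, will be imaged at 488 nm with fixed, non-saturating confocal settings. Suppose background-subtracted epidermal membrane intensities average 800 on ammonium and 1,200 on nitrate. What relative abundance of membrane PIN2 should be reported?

Report about 1.5 times as much membrane PIN2-GFP on nitrate as on ammonium, a 50% increase, since 1,200 divided by 800 is 1.5.

With background removed, fixed settings and no saturation, intensity is proportional to the amount of tagged protein, provided that each GFP is equally bright in both treatments. That condition deserves a moment's thought, because GFP dims in acid, and ammonium uptake acidifies the root's surroundings while nitrate uptake makes them more alkaline.

Here, however, the tag is in a cytoplasmic loop. It experiences cytosolic pH, which is held at roughly 7.2 to 7.4 and should move by no more than a few tenths under these mild conditions. Taking a pKa of roughly 6 for common GFP variants, a fall from pH 7.3 to 7.0 would reduce brightness by only about 5%. To lower the signal from 1,200 to 800, the cytosol would have to sit near pH 6.2, a severe acidification that is implausible in roots growing on 0.5 mM ammonium succinate. Both groups also carry the same construct and undergo the same transfer.

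The ratio can therefore be read as abundance. Give it with a confidence interval based on the three sowings, as a 1.5-fold higher level of epidermal membrane PIN2 after 12 hours on nitrate.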